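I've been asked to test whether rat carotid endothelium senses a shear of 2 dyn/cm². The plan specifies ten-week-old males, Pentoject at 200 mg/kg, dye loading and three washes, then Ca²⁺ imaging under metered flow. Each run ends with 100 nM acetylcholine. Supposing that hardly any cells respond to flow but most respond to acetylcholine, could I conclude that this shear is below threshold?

Dissection damage is the obvious objection, but widespread acetylcholine responses would answer it.

What bothers me more is that every artery meets one commercial preparation, and is then cleared by a test of something other than my endpoint. Preparations can carry activities beyond their named ingredient, and repeats faithfully reproduce them. I'm reminded of empty plasmid DNA that passes an endotoxin test yet slows mouse tumours, probably through a contaminant which that test can't see.

My equivalent of the plasmid is the euthanasia solution, and acetylcholine is the test that misses the trouble. Pentoject can leave almost no cells responding to flow, even in washed arteries, while acetylcholine still works. Euthatal, also pentobarbital, doesn't do this, possibly because its excipients differ. I could be calling a drug effect a sensory threshold.

So I couldn't draw that conclusion. I'll ask to change to rising CO₂ followed by femoral exsanguination, after which nearly all cells should respond at this shear. I'll score flow and acetylcholine separately. If we have to keep a barbiturate, that exact product must first match CO₂ on the flow response in a few rats.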